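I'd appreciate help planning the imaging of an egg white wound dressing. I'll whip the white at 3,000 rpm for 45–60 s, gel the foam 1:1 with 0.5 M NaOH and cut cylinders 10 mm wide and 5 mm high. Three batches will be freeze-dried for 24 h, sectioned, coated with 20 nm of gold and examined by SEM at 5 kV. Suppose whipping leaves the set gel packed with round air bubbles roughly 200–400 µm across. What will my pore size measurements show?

I need to work out which voids survive into the dry sample. The bubbles are already fixed in a set protein network, and since they hold air, ice grows mainly in the gel between them.

Could that ice create the largest pores? Crystals would have to reach several hundred micrometres to rival the bubbles. In thin protein-rich walls, within a sample only 5 mm high, I would roughly expect a few to tens of micrometres. Slow freezing could coarsen them, but they would tend to be angular or elongated and distinguishable from round bubbles.

I also expect some underestimation. A random cut usually misses a sphere's equator, giving an average diameter about 80% of the true one, and drying might shrink dimensions by a further 10–20%, as a rough estimate. Neither would erase the foam structure, and 20 nm of gold is negligible.

So I expect your measurements to show rounded macropores, mostly around 150–350 µm, that represent real whipped-in bubbles, with some smaller glancing cuts and openings between neighbours. I would report these as dry section diameters and count any fine wall pores separately, since those may well come from ice.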